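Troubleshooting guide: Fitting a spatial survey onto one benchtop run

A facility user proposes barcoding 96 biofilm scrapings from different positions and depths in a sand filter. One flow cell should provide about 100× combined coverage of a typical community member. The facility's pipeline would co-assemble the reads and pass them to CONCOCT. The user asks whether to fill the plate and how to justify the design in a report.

Cut the draft design to 10–20 contrasting positions, each mapped separately. A full plate gives about 1× apiece, where you should expect poorer CONCOCT bins. As findings differ among laboratories, simulate the run at several sample counts, including MetaGen, a multinomial mixture of raw counts.

The report can safely say, "In simulated communities, dividing fixed depth more finely harms CONCOCT and helps MetaGen when species' distributions differ." Declaring log transforms responsible would overstate a possibility.

Fill the plate only if every position is needed, and then bin with MetaGen.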